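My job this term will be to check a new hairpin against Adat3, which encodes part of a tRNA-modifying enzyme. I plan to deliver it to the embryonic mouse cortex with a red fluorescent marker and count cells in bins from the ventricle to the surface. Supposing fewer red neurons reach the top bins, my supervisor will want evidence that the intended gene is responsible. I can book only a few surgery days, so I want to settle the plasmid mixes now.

Most people would make a hairpin-resistant ADAT3, add it back and let that decide the matter. In these neurons, that would have me throwing away a good hairpin. ADAT3 alone leaves the migration defect in place even when the knockdown is specific, whereas adding active ADAT2 with it brings the neurons to their normal positions.

My bet is that there just isn't enough ADAT2 on hand to rebuild the enzyme. I also wonder whether lone ADAT3 clumps or gets degraded, or whether the knockdown drags ADAT2 down too, though those are only hunches. I can choose the mixes without settling that.

I'll start by cloning both subunits behind neuronal promoters. Then I'll find the ADAT3 dose, always with ADAT2 in the mix. A DCX-driven plasmid rescues completely at 0.75 µg/µl and incompletely at 0.5 µg/µl, so I'll try a range around the higher figure for mine.

The main comparison needs five mixes. One has a non-targeting hairpin. The other four have my hairpin with empty vector, with ADAT3, with ADAT2, or with both subunits. Two further mixes, ADAT2 and the pair without any knockdown, will show whether the extra protein disturbs migration. I'll balance total DNA with empty vector and keep the red marker constant.

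Surgery will be at embryonic day 14.5, with collection at 18.5, because a lag in migration can disappear once the pups are born. I'll bin the cells blind and compare the fraction in the upper cortical plate for each embryo.

If the pair matches the control, I'll call the defect on-target even with ADAT3 alone failing beside it. If the pair misses too, I'll look at dose and expression and then move to a second hairpin. However tight the surgery schedule gets, the mix with both subunits stays in.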